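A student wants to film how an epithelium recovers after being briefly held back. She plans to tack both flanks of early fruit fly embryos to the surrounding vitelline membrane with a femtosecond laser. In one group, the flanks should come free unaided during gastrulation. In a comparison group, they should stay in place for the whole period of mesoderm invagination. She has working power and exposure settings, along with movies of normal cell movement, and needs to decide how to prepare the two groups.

**1. What should differ between the groups?**

The focal depth should differ. Aiming at the epithelium–membrane interface holds tissue throughout invagination. Aiming 2–5 μm beneath the tissue surface gives resistance followed by detachment, presumably because fusion is weaker.

**2. Will a short movie confirm which kind she made?**

It will not, because both kinds look motionless early on.

**3. When should her recovery measurement start?**

It should start when each flank visibly resumes ventral movement. No established curve converts depth into holding time, so she must observe every release.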